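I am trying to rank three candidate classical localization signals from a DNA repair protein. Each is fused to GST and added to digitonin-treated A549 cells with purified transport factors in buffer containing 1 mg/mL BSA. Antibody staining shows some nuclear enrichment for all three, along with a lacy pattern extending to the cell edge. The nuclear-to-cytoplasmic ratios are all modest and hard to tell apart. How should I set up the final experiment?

Cytoplasmic fluorescence in these assays includes cargo stuck to what remains of the cell. It inflates your denominator and can hide differences between signals. Your BSA is only 0.1%, which may be too little to block it.

Put 0.01% Triton X-100 in the reaction, diluted accurately from an intermediate stock. It is natural to fear leakage, but the effect depends on dose, and nuclei can keep their barrier and import cargo at this level. Use 1 µM each of cargo, importin α, importin β1 and NTF2, with 2 µM Ran and energy regeneration. Incubate for an hour at room temperature, wash, fix and score at least 30 cells per construct.

Triton may do slightly better than 1% BSA, though the evidence is thin, so first image both beside an unblocked sample. On spare incubated coverslips, apply anti-PARP with no permeabilization step. It should label nuclei only in a control given 0.25% Triton. Since antibodies are about 150 kDa, also test a dextran close to your fusions' size, and verify dependence on importins and energy. Should the barrier fail, use less Triton or a full 10 mg/mL BSA.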